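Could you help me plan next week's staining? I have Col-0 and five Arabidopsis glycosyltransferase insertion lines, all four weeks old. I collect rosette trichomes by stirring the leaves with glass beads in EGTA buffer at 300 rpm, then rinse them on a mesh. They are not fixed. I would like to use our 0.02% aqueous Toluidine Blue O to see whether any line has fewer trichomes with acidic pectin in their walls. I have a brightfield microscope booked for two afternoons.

Plan around a 60-minute stain. The few minutes used for sections will colour vortexed trichomes, but most stirred ones are still transparent or faint then and turn pink-purple by an hour. Vortexing probably lets dye in by injuring cells, although that is unproven. A quick stain could miss most of your positives.

1. Release all six genotypes at the same stirring speed and for the same duration. Vortex some extra Col-0 as a positive control for the dye.
2. Combine 20 µL of rinsed suspension with 20 µL of your dye in a closed tube, giving 0.01%. Incubate in the dark at room temperature.
3. Spend the first afternoon examining Col-0 and two or three contrasting lines at 5, 30, 60 and 120 minutes. The support for an hour is only qualitative, so choose one time at which the stained fraction has stopped climbing in all of them.
4. On the second afternoon, stain every genotype for that time, staggering the tubes so that exposures match.
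5. Mount in water and classify whole trichomes as pink-purple, blue-green, mixed or faint/unstained. Divide each count by the total examined. Do not exclude clear cells or score only broken ends, because you could end up comparing damage.
6. If many remain pale, lengthen the stain before interpreting differences or suspecting that EGTA has extracted the pectin.
7. Confirm any difference with Ruthenium Red, a pectin stain that works visibly alike after either kind of release.

Both even and speckled pink-purple indicate acidic pectin. You may see no blue-green, which does not rule out a little lignin, so use a permanganate-based stain if that matters to you. Ignore adhering clumps, which are probably leaf debris. A sucrose gradient would reduce them, but you do not need one, and it will not speed up staining.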